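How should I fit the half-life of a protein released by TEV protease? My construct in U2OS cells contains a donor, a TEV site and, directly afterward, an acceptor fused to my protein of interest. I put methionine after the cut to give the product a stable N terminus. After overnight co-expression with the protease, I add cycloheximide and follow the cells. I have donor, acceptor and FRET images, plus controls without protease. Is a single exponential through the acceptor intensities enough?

Confirm that your protein has been released before fitting anything, and expect to rebuild the junction. Uncut fusion also fluoresces, so your curve may mostly describe the precursor.

Overnight expression can leave over half of a canonical site uncut when a folded domain follows directly. With cleavage that slow, methionine at P1′ can nearly stop it, despite being tolerated in vitro.

Use your first time point to calculate per-cell FRET efficiency, corrected for bleed-through and direct acceptor excitation. Divide by the protease-free efficiency to get R, roughly the fraction still intact.

If R is large, restore glycine and place a charged spacer of about ten residues between site and acceptor. This can both drive cleavage almost to completion and preserve the product. Titrate the protease plasmid, and compare constructs at an equal, subsaturating dose. Start the chase once R is consistently near zero, and track the calibrated donor-to-acceptor ratio for earlier product loss.

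This fix has been tested in few contexts, and your half-life will describe the spacer-bearing product, so report it that way.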